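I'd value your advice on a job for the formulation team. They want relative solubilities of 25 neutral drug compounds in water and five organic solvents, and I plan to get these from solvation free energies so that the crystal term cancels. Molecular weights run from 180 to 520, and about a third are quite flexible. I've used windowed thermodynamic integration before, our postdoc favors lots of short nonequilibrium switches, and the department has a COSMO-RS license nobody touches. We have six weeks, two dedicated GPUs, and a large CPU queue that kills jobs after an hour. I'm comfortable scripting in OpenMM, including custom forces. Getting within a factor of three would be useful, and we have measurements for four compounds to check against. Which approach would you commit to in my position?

I'd commit to COSMO-RS. Solvent ratios for neutral molecules suit it well, and one set of quantum calculations per compound serves all six solvents. A factor of three is 2.7 kJ/mol, which is plausible but not assured, and 150 force-field solvation free energies would not reliably do better.

Spend week one on your four measured compounds. Use BP-TZVPD-FINE with its matching parameterization if licensed, otherwise BP-TZVP. Keep roughly 10 to 30 conformers for flexible compounds, including both extended and internally hydrogen-bonded forms, since their balance shifts with solvent. Submit one restartable job per conformer to fit the queue, and aim to finish all 25 by week three.

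Judge organic-to-organic ratios separately from those involving water, where errors tend to be larger. Four compounds can reveal a gross offset but won't support much fitting.

Keep the GPUs for cross-checking five or so flexible or doubtful cases with your familiar windowed method, using 16 to 20 windows of 3 to 5 ns. Expand that if it clearly wins against the measurements. Short switches fit the CPU queue and would help if you needed more capacity, but still require well-sampled end states.

Tell the formulators that the crystal term cancels only for the same solid form, and that dilute predictions deteriorate at high solubility. Powder diffraction on the measured compounds' residual solids will catch hydrates and solvates.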